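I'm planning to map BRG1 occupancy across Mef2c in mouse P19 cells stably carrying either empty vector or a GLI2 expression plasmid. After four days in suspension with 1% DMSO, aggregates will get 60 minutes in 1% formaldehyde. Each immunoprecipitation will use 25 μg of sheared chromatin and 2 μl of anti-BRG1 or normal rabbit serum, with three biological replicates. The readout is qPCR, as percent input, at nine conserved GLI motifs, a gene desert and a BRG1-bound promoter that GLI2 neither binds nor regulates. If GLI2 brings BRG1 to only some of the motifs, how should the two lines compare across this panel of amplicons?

The GLI2 line should give higher percent input at the motifs where GLI2 recruits BRG1, and roughly match the vector line at the others. The control promoter should be similarly enriched in both lines, while the gene desert and rabbit serum samples stay low.

Recruitment is local, so the gain should be confined to those motifs and any amplicons within a sheared fragment's length of them. GLI2 could conceivably raise the amount of BRG1 in the cells, but that would tend to lift BRG1-bound sites generally, including your GLI2-independent promoter. Gains at a subset of motifs with that promoter unchanged would therefore support site-selective, GLI2-dependent recruitment.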